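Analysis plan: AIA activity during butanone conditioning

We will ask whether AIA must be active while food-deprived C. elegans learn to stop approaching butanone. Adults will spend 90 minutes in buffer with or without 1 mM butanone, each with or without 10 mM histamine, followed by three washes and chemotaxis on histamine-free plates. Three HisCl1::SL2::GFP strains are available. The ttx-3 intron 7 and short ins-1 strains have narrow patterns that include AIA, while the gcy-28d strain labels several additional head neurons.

The gcy-28d strain will be our primary line. Narrow drivers can leave learning intact even when AIA contributes, probably because other neurons compensate, so choosing by specificity risks a false negative.

1. We will score how often each neuron is labeled and require reliable AIA expression.
2. For each strain, we will test the odor-by-histamine interaction on chemotaxis index by two-way ANOVA. Learning without histamine and attraction after histamine alone must both be normal.
3. If the broad line is impaired, we will knock down its HisCl1 in AIA by injecting equal concentrations of sense and antisense plasmids driven by the long ins-1 promoter. The decisive question is whether learning on histamine returns. Knockdown in AVF, using unc-4, will provide a comparison.
4. Because double-stranded RNA can spread, we will target GFP with the same promoters and check which cells go dark. Knockdown in faintly labeled ASI may escape detection.

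Restored learning will be reported as evidence for a circuit that includes AIA. Normal learning in the narrow lines would then suggest redundancy, although weaker silencing would remain possible.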